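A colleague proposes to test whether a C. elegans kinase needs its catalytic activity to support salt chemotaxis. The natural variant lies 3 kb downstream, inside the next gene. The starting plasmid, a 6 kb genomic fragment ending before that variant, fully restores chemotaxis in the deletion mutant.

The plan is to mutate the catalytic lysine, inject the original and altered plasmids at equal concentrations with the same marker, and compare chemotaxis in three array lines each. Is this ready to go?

Yes. A variant inside a downstream neighbor does bring exp-1 to mind. For that gene's social behavior, a compact tagged construct fails, and two overlapping fosmids covering 70 kb rescue effectively where either alone does not. So when a short construct fails despite good genetic evidence, it is worth comparing one fosmid with a wider pair at matched dose before giving up on the gene.

Here, however, the 6 kb plasmid fully restores the very behavior being measured. It supplies what this assay needs from an array, wherever the natural variant sits. Short transgenes rescue most C. elegans mutants, and one that works should be kept. Moving to fosmids would add neighboring genes and make the lysine harder to edit without helping to answer the question.

Score the original plasmid lines on the same days as the altered ones, and include siblings without the array as the mutant baseline. Go ahead with the 6 kb plasmid as proposed.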